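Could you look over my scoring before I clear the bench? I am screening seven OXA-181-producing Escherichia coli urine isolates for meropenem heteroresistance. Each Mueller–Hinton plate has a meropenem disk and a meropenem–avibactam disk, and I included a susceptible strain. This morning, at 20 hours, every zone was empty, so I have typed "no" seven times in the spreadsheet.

Change those entries to "undetermined" and keep the plates. OXA-181 is OXA-48-like, and its producers can form colonies that are invisible at 20 hours but apparent by 40. Photograph everything, reincubate at 37 °C, and look again at 40 hours in total. Score same-species colonies inside the meropenem zone as positive and a still-empty zone as screen-negative. Give the susceptible strain and combination disks equal time, since clear zones there argue against simple drug decay. Repeat if the control zone shows growth. The timing rests on limited evidence, so verify positives by population analysis profiling.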